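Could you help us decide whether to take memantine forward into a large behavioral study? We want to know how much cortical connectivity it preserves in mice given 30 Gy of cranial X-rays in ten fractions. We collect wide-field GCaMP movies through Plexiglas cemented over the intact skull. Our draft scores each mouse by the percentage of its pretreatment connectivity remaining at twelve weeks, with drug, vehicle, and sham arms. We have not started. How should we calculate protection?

Put the windows on after radiotherapy has ended, and calculate protection against separate unirradiated mice. Your X-ray course can degrade an existing Plexiglas and cement window, lowering signal-to-noise and pulling correlations toward zero. A drug that fully protected the brain could then appear to work only partly, and you might abandon it. Percent of baseline retains that error, and shams cannot reveal it because their windows receive no dose.

1. Randomize age-matched animals to four arms, crossing radiation or sham anesthesia with memantine or vehicle. Drop the pretreatment scan.
2. Run the ten weekday sessions and your drug schedule with no implants present.
3. Implant every arm about 7–14 days after the final session, once scalps and weights are satisfactory. Treat that interval as an untested starting point.
4. Let the mice recover, accustom them to head fixation for a week, and image all arms at four, eight, and twelve weeks after treatment.
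5. Confirm at each session that raw fluorescence, reflectance, and vessel sharpness are comparable at identical settings. Correct for hemoglobin absorption, then compute Fisher-transformed correlations for each mouse.
6. At twelve weeks, calculate the deficit D as the sham mean minus the irradiated mean, separately for vehicle and drug. Protection is 1 − D(drug)/D(vehicle).
7. Test the radiation-by-drug interaction and bootstrap over mice for a confidence interval. The protection fraction is meaningful only if the vehicle deficit is clearly above zero.

Choose group sizes using between-mouse variability, since you will no longer have pretreatment pairing, and decide beforehand how much protection would justify the behavioral study.

Support for the window problem is limited, and its magnitude is unknown, so you cannot simply subtract it. To retain your original score, you would first have to establish that treated and sham windows stay optically equivalent in live mice through week twelve.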